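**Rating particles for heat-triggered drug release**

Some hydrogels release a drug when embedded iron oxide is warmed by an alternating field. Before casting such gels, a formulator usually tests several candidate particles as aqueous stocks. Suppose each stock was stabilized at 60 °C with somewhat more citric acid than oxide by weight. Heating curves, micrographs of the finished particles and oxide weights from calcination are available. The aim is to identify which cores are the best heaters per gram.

The calcination weight is an unsafe denominator for these stocks. Warm citric acid attacks the oxide, releasing iron complexes and paramagnetic fragments that give almost no heat but still end up as oxide in the crucible. Expect something like half the iron to be affected. Good cores may then rank poorly simply because their stock was etched more. Determine the mass magnetically instead.

1. Seal a measured volume of each finished stock in a magnetometer holder, freeze it at 250 K and record its moment up to about 5 T.
2. Remove the diamagnetic signal of the holder and water. Fit the straight high-field section and read its intercept at zero field, m₀. Unlike the maximum reading, this excludes paramagnetic iron.
3. Select the specific magnetization, σ, of bare cores matching the micrographs. For 7–8 nm, use about 50 A·m²/kg. Bulk values of 76–92 would exaggerate performance, and values from coated powders need correcting for coating weight.
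4. Compute c = m₀/(σ × aliquot volume). In SI units, this concentration is numerically equal to mg/mL.
5. Multiply the sample's heat capacity by its warming rate, allowing for background heating and heat loss. Divide this power by c × heated volume, in grams, to obtain the specific loss power.
6. Convert the calcination result to total iron concentration and calculate the magnetic fraction, F = 0.70c/(total iron concentration). A citrate-free control should come out near one, and if it does not, σ or a calibration needs attention. Confirm low fractions by looking for a positive high-field slope and a rise in field-cooled magnetization at low temperature.

Rank the candidates at the same field amplitude and frequency, stating both along with F and σ. Carry the uncertainty in σ into the result. No universal correction factor is established, so each stock needs its own measurement. Total iron remains the right basis for heat per administered iron dose.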